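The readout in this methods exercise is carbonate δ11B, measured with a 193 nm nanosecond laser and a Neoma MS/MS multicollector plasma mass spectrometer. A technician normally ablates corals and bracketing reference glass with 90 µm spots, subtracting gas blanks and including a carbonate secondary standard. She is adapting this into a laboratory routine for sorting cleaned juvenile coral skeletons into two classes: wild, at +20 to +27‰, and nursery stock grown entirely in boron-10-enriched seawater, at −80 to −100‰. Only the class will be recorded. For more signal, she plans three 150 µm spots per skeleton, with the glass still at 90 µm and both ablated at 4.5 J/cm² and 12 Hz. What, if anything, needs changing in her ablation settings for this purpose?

The nearest edges of the two classes, +20 and −80‰, are 100‰ apart. With a boundary midway at −30‰, a skeleton must be mismeasured by at least 50‰ to be misclassified. Each consequence of the larger spot can be judged against that margin.

Going from 90 to 150 µm at fixed fluence and repetition rate increases the ablated area, and roughly the mass delivered, by (150/90)², or 2.8 times. The coral will load the plasma more heavily than before, and its pit geometry will differ from that of the glass, so bracketing may not fully correct mass bias. Such offsets are expected to be of the order of a few per mil. That would matter for reconstructing pH, but even a 10‰ offset would use only a fifth of the margin here.

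Scattered calcium and argon ions can raise the baseline near boron during carbonate ablation, and a gas blank does not capture the calcium contribution. However, calcium and boron delivery rise together with spot area, so the relative effect should stay close to that in the existing routine. The MS/MS prefilter can also reject these ions.

Detector response could matter if the two classes gave very different beams. Despite the enrichment, their ¹¹B/¹⁰B ratios are about 3.7 and 4.1, and a threefold increase in a trace boron signal should remain well within Faraday range. Carryover is similarly limited: at comparable boron concentrations, about half the signal would have to come from a preceding skeleton of the other class to cross the boundary, far beyond ordinary washout residue.

Finally, a wider spot could overlap pores or different growth zones in a small skeleton. Pores mainly reduce signal, and natural internal variation amounts to several per mil. The skeletons are cleaned, and the nursery stock grew entirely in enriched water, so there is no unlabelled core to hit. Drilling rate should change little at the same fluence and frequency.

None of these effects approaches 50‰, even in plausible combination. The ablation settings need no change, and she should proceed as planned.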